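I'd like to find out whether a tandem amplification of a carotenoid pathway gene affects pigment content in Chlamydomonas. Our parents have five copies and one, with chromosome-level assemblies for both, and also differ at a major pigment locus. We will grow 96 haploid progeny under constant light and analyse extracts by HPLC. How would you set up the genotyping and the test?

Your variant is a number of repeats, and such numbers need not survive inheritance. An array can change size inside an otherwise unaltered haplotype, which makes nearby markers reliable for origin but potentially poor for dosage.

If your progeny tend to lose copies, sorting them by marker would understate the gene's influence on pigment, perhaps enough to miss it. This can happen in malaria parasites. Whether your algal array behaves similarly needs checking.

Save a pellet from each of the 96 HPLC cultures, and measure the gene by quantitative PCR against a single-copy reference. Type the flanks and the major locus too. Plotting copies by flanking haplotype should reveal any instability. Then regress pigment on measured copies within each major-locus genotype, and repeat using only progeny with the five-copy parent's flanks, to separate dosage from linked variation.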